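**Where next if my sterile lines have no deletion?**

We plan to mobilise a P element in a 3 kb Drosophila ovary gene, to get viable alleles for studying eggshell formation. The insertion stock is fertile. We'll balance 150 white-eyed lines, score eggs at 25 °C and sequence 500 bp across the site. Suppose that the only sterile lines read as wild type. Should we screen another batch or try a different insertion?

**Best answer**

Your screen breaks a chromosome, lets the cell mend it, and then inspects only the point of breakage. That assumes that all damage starts there. If repair also alters DNA farther along, a test confined to the join will pass damaged chromosomes as intact.

Here the departing element makes the break, and your read covers only a sixth of the gene's length. You would put the sterility down to background mutations, and might throw out the very alleles you wanted.

A line with no P-element remnant can carry an indel of a few bases 1–2 kb from the site. Excision repair is probably responsible, though the evidence is thin and the frequency unknown. So before making more lines, look harder at the sterile ones.

Take DNA from homozygotes and design overlapping amplicons covering at least 2 kb on each side, extended to include the whole transcript and promoter. Sequence them all, since a tiny indel leaves a band looking normal. Do the same for the parental insertion stock, your background strain and the other alleles, and confirm any change unique to a sterile line by an independent PCR. Meanwhile, cross each line to a spanning deficiency. If daughters carrying both chromosomes are sterile but the sequence is unchanged, keep the line and widen the window.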